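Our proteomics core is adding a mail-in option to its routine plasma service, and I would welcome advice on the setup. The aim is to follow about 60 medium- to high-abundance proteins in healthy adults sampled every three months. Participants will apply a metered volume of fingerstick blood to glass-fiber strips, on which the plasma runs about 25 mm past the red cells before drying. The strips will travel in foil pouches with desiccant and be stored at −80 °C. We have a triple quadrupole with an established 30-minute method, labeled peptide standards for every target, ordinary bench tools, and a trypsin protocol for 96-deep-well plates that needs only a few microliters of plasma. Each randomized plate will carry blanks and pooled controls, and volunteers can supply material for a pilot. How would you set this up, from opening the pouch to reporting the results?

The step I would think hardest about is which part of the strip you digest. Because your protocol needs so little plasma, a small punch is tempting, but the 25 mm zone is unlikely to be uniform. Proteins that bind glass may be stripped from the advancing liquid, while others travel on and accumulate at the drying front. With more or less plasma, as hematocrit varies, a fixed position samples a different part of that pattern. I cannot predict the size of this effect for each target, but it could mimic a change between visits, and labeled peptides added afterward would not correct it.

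Which way does the pattern actually run? Transport arguments allow either direction, and the answer comes only from experiment, with limited data so far. Protein tends not to pile up at the front. Most targets read highest next to the red cells, drop by about a third in the next 5 mm section, and then decline gently. Cutting close to the cells therefore risks high, variable readings without any visible hemolysis. Devices may differ, so have your pilot compare unnormalized recovery in successive 5 mm sections from a few volunteers.

Unless that map disagrees, warm each sealed pouch, cut across the strip 5 mm and 20 mm past the red cells, and extract that entire piece in a fixed volume. Digest an aliquot, add standards and run your randomized plates as usual. Keep targets that follow matched liquid plasma with a CV under 20%. Report each participant's change from baseline after total-protein correction, with raw values alongside because that correction also erases real differences in total protein.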